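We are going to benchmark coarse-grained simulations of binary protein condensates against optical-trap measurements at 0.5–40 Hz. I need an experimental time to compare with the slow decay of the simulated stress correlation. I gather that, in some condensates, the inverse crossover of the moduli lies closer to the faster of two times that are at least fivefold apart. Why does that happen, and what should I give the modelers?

Both modes contribute to both moduli, so their viscosities help determine the crossing. Between the two relaxation rates, the fast mode adds more to G″ than to G′, postponing the crossing to higher frequency. Beyond roughly a quarter of the slow mode's viscosity, it pulls the inverse crossover nearer its own time. Its molecular origin is still unsettled.

Fit G′ and G″ jointly with two Maxwell components, checking that they outperform one. Analyze the simulated moduli identically over the same frequencies, and give the modelers the slower time with its error bar.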